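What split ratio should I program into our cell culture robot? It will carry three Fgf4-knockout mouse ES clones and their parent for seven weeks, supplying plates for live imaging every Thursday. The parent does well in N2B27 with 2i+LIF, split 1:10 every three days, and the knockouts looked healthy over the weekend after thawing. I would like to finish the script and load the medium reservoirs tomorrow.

Most people would load one medium and copy the parental schedule, reasoning that FGF4 cannot matter once MEK is inhibited. Yet Fgf4-null cells can slow severely over prolonged serum-free 2i+LIF culture, and a robot that keeps splitting 1:10 would dilute them away. One good weekend cannot exclude this.

Give the knockouts their own reservoir containing 10% fetal bovine serum from day one. Keep 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF, and use fibronectin-coated plates. Program a wash and a change to serum-free medium for the imaging plates at least 24 hours before each session, so that serum signals do not mask the cells' own. Ideally, give the parental imaging controls the same serum history.

Serum may not restore full speed, so calculate F, cells harvested divided by cells seeded, and never let the script dilute beyond 1:F.

This advice rests on one laboratory's experience in one background, and the cause is unknown. Log cumulative doublings for all seven weeks to see how your clones behave.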